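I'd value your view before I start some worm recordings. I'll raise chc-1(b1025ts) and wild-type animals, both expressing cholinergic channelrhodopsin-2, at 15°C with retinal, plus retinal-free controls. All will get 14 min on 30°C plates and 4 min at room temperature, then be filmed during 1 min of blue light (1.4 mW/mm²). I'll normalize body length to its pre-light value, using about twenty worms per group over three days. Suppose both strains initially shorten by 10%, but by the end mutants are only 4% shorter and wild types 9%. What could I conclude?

My first thought is that 30°C might itself weaken nerves or muscle, so that contractions fade whatever happens to clathrin. To explain this result, though, heat would have to take the response from 10% to 4%, and the wild types get the same treatment and still hold 9%. General heat damage is therefore small here. The mutants' normal initial shortening also suggests that they start with working channelrhodopsin, transmitter release and muscle. An unheated mutant group would tell me whether the defect requires the temperature shift, but the strain difference stands without it.

Next I wonder whether the light could produce the fade, through channelrhodopsin desensitization or the worms' own response to blue light. Both strains receive the same illumination, the wild types barely relax, and the retinal-free animals will reveal length changes unrelated to channelrhodopsin. I see little reason to blame either effect.

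That leaves me with where the failure occurs. The mutation affects clathrin throughout the animal, and body length reports the combined output of neurons, receptors and muscle. A muscle defect that appears only during prolonged activation is possible, but a normal start followed by rundown is just what I would expect if the existing vesicles work and their replacement falls behind. I favor that explanation, although length alone cannot establish the site.

I would conclude that, after this heat treatment, normal clathrin heavy chain function is needed to sustain contraction during prolonged cholinergic stimulation, with mutants retaining about 40% of their initial response against 90% in wild type. That is consistent with impaired synaptic vesicle recycling, and I would run the experiment as planned. It would not distinguish retrieval at the plasma membrane from vesicle reformation at endosomes, which calls for electron microscopy. To claim a specifically presynaptic defect, I would add rescue in cholinergic neurons.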